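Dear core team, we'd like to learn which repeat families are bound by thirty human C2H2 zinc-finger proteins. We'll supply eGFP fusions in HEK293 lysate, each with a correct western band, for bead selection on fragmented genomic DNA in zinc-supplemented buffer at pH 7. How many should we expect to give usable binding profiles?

The usual concern is that the fingers will be starved of zinc, but your buffer supplies it.

We're more concerned that samples qualify by passing an early milestone. Counting those overestimates how many will finish, because later stages demand more. Cholesterol can carry hormone-deficient fly larvae through one moult, probably using residual enzyme activity, only for them to stall.

Your band is that first moult, and sequence-specific enrichment is the rest of development. Expect motifs from only around five proteins. The other blanks could wrongly suggest that those proteins ignore repeats.

Please use wheat germ extract, which should bring you nearer fifteen. That rough advantage over the native host is empirical and unexplained. Clone into an SP6 vector with N-terminal eGFP, and allow 5 µL of coupled reaction per selection per cycle. We'll judge preparations by reproducible motif enrichment, since bands won't predict it, and keep your lysates for rescuing failures.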